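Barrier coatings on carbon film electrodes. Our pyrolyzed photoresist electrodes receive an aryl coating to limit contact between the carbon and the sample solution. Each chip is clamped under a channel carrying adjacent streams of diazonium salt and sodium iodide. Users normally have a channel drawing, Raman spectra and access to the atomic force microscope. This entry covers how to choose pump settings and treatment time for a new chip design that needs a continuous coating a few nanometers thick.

Find the intermediate flow that gives the thickest coating, then build the film by treating longer. Simply slowing the pumps can leave a monolayer, apparently because iodine formed alongside the aryl radicals accumulates and consumes them.

1. Divide channel volume by the sum of both flows to obtain residence time. Aim initially for 0.2 seconds, which means 60 µL/min per inlet in a 0.4 µL channel. Pump settings alone do not transfer between designs.

2. Coat chips at that flow, one third of it and three times it, for identical times. Extend the series if either extreme wins. This step matters most, because projecting from fast flows can overpredict thickness two- to threefold. If chips are scarce, retain your best measured setting.

3. Lengthen the treatment at the chosen flow. This supplies additional radicals without raising the steady iodine level. Expect the first layer in about a minute, but allow hours for a few nanometers.

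4. If pinholes matter more than thickness, try about one second of residence for an hour, since slow, prolonged treatment favors dense coverage.

5. Measure AFM steps at matching positions, with settings that resolve 1 nm. Where holes are lacking, scratch to the carbon using a force that leaves an uncoated chip undamaged. Raman D/G cannot substitute, because upper layers add no bonds to the substrate.

6. Survey the coating from inlet to outlet. Thickness that climbs and then drops is consistent with scavenging and argues against slower pumping. Expect the iodide edge to be thinner.

7. If predictions are needed, model radical production, grafting, iodine formation and trapping with no-slip walls. Use concentrations next to the carbon, where liquid lingers. Fit the grafting and iodine formation constants to your profiles, then check a flow withheld from fitting.

These starting values come from limited work on graphite, and the iodine mechanism is inferred. Repeat step 2 for each design, and do not assume the same behavior in chemistries without a scavenging byproduct.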